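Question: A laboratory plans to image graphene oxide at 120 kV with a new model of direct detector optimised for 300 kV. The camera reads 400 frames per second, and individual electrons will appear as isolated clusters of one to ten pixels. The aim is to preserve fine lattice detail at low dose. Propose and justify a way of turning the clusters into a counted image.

Model answer: The task is to recover an origin from a distribution. A weighted mean does this poorly when the distribution is skewed, since weak, distant contributions draw it outward. Here, large clusters probably include backscatter tails, so their centroids would miss the entry points and weaken the lattice contrast.

Experience at 120 kV, limited to one detector model, puts the brightest pixel clearly ahead of the centroid for clusters of five or more pixels, and even spreading ahead of both.

I would therefore use sub-pixel centroids for clusters of up to four pixels, and assign 1/N of a count to each pixel of any larger, N-pixel cluster. Because this camera is new, I would vary the cutoff and compare all three rules on identical frames, retaining the mixed scheme if it gives the highest signal-to-noise at fine spacings.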